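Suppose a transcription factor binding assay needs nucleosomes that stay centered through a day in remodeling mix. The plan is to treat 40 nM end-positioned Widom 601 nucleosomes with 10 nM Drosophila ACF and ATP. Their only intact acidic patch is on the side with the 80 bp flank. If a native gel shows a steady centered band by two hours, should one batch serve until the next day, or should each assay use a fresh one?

Centering of this substrate can be an intermediate. With scarce ACF, movement toward an end can take overnight to days to appear, so an older batch could expose different binding sites.

First run a time course with 100 nM ACF, 40 nM nucleosomes and 2 mM ATP, and sample the usual reaction overnight, keeping no-ATP and wild-type controls throughout. Extend to days if the two disagree, bands keep changing or excess enzyme is unavailable. If both stay centered, use one batch. If only the mutant moves on, and only with ATP, use fresh batches and verify their position during binding.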